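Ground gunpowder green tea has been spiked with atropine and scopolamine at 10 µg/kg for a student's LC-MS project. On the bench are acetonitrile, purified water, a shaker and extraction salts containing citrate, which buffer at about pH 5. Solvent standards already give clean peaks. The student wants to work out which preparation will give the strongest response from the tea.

Peak area depends on how much alkaloid reaches the acetonitrile. Acid-base equilibrium gives charged/neutral = 10^(pKa − pH), so the neutral fraction is 1/(1 + 10^(pKa − pH)). At pH 5, that is roughly 1/60,000 for atropine (pKa 9.8) and 1/400 for scopolamine (7.6). Ions generally favor water, which probably explains why customary wetting weakens the response.

Hence, shake 2.5 g dry with 20 mL of acetonitrile for 30 minutes before salting. Experimental support is slim, so test wetted portions too, adopting water only if uncorrected areas support it.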